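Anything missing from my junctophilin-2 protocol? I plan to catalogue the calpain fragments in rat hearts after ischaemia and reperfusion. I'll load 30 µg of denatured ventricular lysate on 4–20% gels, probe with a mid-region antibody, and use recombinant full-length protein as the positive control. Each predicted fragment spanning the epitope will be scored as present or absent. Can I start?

Best answer: Your scoring gives an empty position the same meaning for every product. Yet when sensitivity varies from one target to the next, an inventory mostly lists whatever is easiest to see.

With this protein, a mid-region antibody can pick up the big forms well while barely showing shorter ones that are obvious by protein stain. This is unexplained, and it happens on denaturing blots with the epitope fully present. Your catalogue could thus omit real products and suggest that cleavage stops early. Neither your full-length control nor another strong fragment would warn you.

Before scoring anything absent, establish that you can blot that very fragment when another method says it is there. Digest purified junctophilin-2 with calpain in tenfold steps from 0.01 to 10 U/ml. Run each digest for Coomassie and for blotting, and identify the bands by mass spectrometry. Next, dilute the digest into already denatured heart lysate, which should reveal each fragment's detection limit. Wherever a meaningful amount would escape you, score “inconclusive”, and try an antibody against another region or targeted mass spectrometry of that gel slice.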